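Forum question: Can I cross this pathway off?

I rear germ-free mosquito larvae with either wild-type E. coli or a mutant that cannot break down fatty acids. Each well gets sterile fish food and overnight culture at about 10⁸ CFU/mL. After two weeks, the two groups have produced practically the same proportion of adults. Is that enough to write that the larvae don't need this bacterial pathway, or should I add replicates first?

Best answer: Writing that now could dismiss a useful pathway. So many broth-grown cells probably deliver nutrients that bacteria would otherwise have to make from the food, and extra replicates leave that supply intact. Run both strains, washed, at about 10³ and 10⁸ CFU/mL together, checking that the wild type works at the low dose. Plate water and fourth instars to confirm that the mutant multiplies and colonises normally. If it does, yet yields fewer adults only at 10³, the heavy inoculum was hiding its defect. Evidence beyond this pathway in Aedes aegypti is lacking.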